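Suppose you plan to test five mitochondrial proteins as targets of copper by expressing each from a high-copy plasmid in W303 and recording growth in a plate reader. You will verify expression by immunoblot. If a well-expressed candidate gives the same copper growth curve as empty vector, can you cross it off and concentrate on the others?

**Diagnosis.** Matching curves can come from a real target. Extra ferredoxin, Yah1, does not detectably protect W303 from copper, although it protects BY4741. The protection depends on BY4741's faulty Hap1 and is suppressed by functional HAP1. Whether the fault makes mitochondrial injury easier to see or merely puts tolerance or expression in a measurable range, you need the same checks.

**Fix.**

1. Repeat the comparison with empty vector in BY4741 alongside W303. Use pCM190, omit doxycycline, and grow in yeast nitrogen base with 2% glucose. Aim for moderate slowing, which takes about 0.6–1.1 mM copper nitrate in BY4741.

2. Leave antioxidant genes alone. Removing the methionine sulfoxide reductases abolishes Yah1 protection, and removing SOD2 reverses it.

3. Compare a partly functional allele with wild type in W303 at a barely inhibitory dose, about 0.7–1 mM copper. Weakened ferredoxin sensitizes this strain.

4. Assay any hit for protein damage, as pathway neighbors can rescue too.

Keep all five candidates until the second host and the weakened alleles have been tested.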